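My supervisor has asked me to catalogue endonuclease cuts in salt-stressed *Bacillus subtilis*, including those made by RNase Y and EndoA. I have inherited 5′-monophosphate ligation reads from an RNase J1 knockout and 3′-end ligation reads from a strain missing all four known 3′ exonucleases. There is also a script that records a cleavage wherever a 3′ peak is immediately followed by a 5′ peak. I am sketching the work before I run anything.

The script assumes that both new ends can be ligated as they are. That suits RNase Y, but EndoA leaves a 5′-hydroxyl. I'll only see its downstream product after an unknown activity has clipped off two nucleotides and uncovered a monophosphate. With the signal at +3 and essentially none at +1, an adjacency rule will silently discard those sites.

So I need a second search that pairs a 3′ end at transcript position n with a 5′ peak at n + 3. I'll look at peaks just beyond that too, since repeated trimming could make one cut resemble several. The cut itself belongs between n and n + 1.

I must also find out whether the 3′ samples were dephosphorylated before ligation. Otherwise, EndoA's upstream products will be blocked by 3′ or cyclic phosphates, and I'll have to remake those libraries.

To confirm candidates, I want end-enriched sequencing with cDNA circularization, which should reveal n + 1 whatever its chemistry. Deleting EndoA should then remove both the original and shifted ends, relative to local RNA abundance.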